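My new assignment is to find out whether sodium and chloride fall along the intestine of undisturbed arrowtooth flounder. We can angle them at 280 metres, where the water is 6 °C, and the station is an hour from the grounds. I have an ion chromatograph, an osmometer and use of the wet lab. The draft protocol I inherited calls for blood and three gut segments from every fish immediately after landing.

The catching itself could create the decline I am looking for. Towing a fish upward apparently forces seawater into the front of its intestine, swim bladder or not. Extra NaCl there would pass for uptake further along, however fast I dissect.

First I need to establish that these flounder survive ascent. If so, most will travel in aerated 6 °C seawater and stay quietly at that temperature ashore. Sampling at two, four and six weeks should show whether they have settled, as there is no established minimum. Nobody feeds or handles them for at least four days beforehand.

A few will still follow the inherited protocol as my capture-affected comparison, with identical processing and gut contents logged throughout. I will test the group-by-segment interaction, allowing for repeated measures within fish. A gradient confined to deck fish, with low anterior magnesium and osmolality around 100 mOsm/kg above plasma, would point to intrusion, though pressure differs between groups too. If none survive, I can report only post-capture chemistry.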